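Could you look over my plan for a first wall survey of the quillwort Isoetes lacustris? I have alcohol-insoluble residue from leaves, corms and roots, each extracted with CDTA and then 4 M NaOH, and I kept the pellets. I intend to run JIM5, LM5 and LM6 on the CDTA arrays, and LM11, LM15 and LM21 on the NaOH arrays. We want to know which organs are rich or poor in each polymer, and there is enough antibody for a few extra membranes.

Spend those extra membranes on testing every antibody against both extracts, and above all put the pectin antibodies, including JIM5, on NaOH.

In spikemosses, which are relatives of quillworts, homogalacturonan, galactan and arabinan epitopes are released mainly by NaOH. If your plant behaves similarly, your layout could make a pectin-rich organ look almost empty. JIM5 may seem pointless after alkali, since it prefers partially methyl-esterified homogalacturonan, but it can still detect the polymer in 4 M NaOH extracts. The evidence rests mostly on one spikemoss and the mechanism is unknown, so your quillwort needs its own pilot.

1. Print dilution series of both extracts from all three organs, matched for starting wall mass. Include the hemicellulose antibodies on both, because CDTA releases considerable mannan or xyloglucan from some tissues.
2. Add LM19, which recognizes unesterified homogalacturonan. JIM5 performance after alkali varies between labs, and LM19 will show whether it is missing material.
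3. Using unsaturated spots, calculate each antibody's alkali share as NaOH signal / (CDTA signal + NaOH signal). This describes where the signal appears and is not a mass fraction. NaOH readings also cannot tell you how esterified the native pectin was.
4. Drop an antibody from an extract only if that extract's contribution is consistently negligible across replicates of the organ. If this supports your original layout, use it.
5. Check surprising signals by pretreating arrays with increasing doses of a specific enzyme, such as endopolygalacturonase for homogalacturonan, alongside buffer controls. Genuine signal should weaken or vanish.
6. Before describing an organ as poor in pectin, measure sugars in its starting walls, both extracts and the pellet. Much can remain unextracted, and longer incubation is unlikely to solve that. Immunolabel sections to look for pectin that neither solvent released.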